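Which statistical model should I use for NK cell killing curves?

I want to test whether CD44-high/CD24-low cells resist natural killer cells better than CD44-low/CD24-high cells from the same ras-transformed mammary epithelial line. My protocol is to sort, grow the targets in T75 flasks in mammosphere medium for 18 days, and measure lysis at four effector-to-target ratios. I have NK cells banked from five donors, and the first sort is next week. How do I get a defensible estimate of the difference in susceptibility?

Fix the target cultures first, because no model can recover a comparison between populations you no longer have. By day 18, attached stem-like cells in serum-free mammosphere medium are likely to have produced epithelial CD44-low/CD24-high cells, and your sorted non-stem cells will probably be dead. The medium owes its reputation to suspension culture, where it enriches largely by eliminating non-stem cells.

Sort to over 99.5% purity and expand both targets as adherent cultures in equal parts DMEM and F12, adding 10% foetal calf serum, 10 µg/mL insulin, 10 ng/mL EGF and 0.5 µg/mL hydrocortisone. That can maintain both identities for a month or so. Support comes from one cell model and other groups' results are mixed, so run a 14-day pilot of each medium, checking survival, appearance and markers. Repeat CD44/CD24 staining every week and on co-culture day, gating against the parental line.

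Then correct lysis for each target's spontaneous death. Fit a mixed model with fraction, ratio and their interaction as fixed effects and donor as a random effect, and repeat with independent sorts.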